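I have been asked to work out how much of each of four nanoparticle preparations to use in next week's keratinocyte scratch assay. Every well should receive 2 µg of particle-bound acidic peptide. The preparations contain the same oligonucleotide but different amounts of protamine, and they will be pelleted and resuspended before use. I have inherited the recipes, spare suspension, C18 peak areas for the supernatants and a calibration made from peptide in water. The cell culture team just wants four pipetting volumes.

I should remeasure free peptide with protamine spiked equally into calibrants and supernatants before giving anyone a volume. My doses depend on subtracting free peptide from the total. With little protamine present, some acidic peptide can hang back in the HPLC until the next injection, and a harsher gradient may not fix it. If the inherited calibrants suffered that loss, free peptide reads high, bound peptide reads low, and I would overdose the cells, probably unequally across preparations.

First I will spin the spare suspensions twice, for two hours each at about 21,000 g and 4 °C, transferring the supernatants in between. Spiking any earlier could disturb the binding I want to measure. I also need independent duplicate calibrants in water at a minimum of four concentrations.

Every vial then gets 190 µL of solution plus 10 µL of 1.5 mg/mL protamine, whatever it already contains. That supplies an additional 75 µg/mL. Haze would mean trying acidification before the spike and validating again.

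I will use the C18 column with 0.075% TFA, a 15-minute ramp of about 3.5–66.5% acetonitrile and detection at 215 nm, bracketing the samples with calibrants. If protamine overlaps the peptide, I cannot use this as it stands.

Will 75 µg/mL suffice? Support for it is slight, so I will run the highest calibrant spiked and unspiked, chasing each with a blank of protamine alone. I want next to no peptide after the spiked one. I also want unchanged areas up to the most protamine any vial will hold. Failing either, I will increase the spike. Recovery of peptide added to an actual supernatant is my last check.

Using pre-spike calibrant concentrations takes care of the dilution. Bound peptide in µg/mL is then applied minus free concentration. Provided each pellet is fully recovered in its original volume, the volume per well in µL is 2,000 divided by that bound concentration.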